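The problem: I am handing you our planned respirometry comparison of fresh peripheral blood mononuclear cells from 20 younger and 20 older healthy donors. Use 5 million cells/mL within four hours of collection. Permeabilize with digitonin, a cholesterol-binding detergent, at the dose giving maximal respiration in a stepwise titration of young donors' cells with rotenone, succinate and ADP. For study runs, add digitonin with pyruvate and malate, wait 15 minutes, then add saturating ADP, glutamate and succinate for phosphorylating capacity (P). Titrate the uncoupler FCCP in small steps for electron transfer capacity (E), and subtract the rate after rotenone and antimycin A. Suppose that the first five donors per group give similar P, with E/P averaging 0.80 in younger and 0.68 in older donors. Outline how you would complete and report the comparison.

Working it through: An E/P of 0.80 or 0.68 stops me, because removing the constraint of phosphorylation should leave respiration at least as high as P. Something is lowering the later measurement by at least 20–32%, and the apparent age effect could be a difference in susceptibility to it.

Could oxygen run out? At perhaps 10 pmol per second per million cells, I get 3 µM per minute from about 200 µM initially. That allows roughly an hour at full rate, and similar P means similar depletion in both groups, so it explains the gap poorly. Skipping past the FCCP optimum is unlikely with small steps, although FCCP could still inhibit these mitochondria without first stimulating them.

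That leaves time, since E always comes last. The digitonin dose came from a stepwise titration, where permeabilization lags each addition and the cumulative dose can overshoot. In study runs, that whole dose acts for 15 minutes before ADP, and perhaps 35 to 45 before E. These small cells offer little membrane to absorb detergent, so the excess could gradually breach mitochondrial outer membranes and release cytochrome c. Small FCCP steps would actually lengthen that exposure. The dose was also chosen only in young cells, whereas cholesterol content and cell composition may differ with age. Similar P does not clear it, because the damage could develop afterwards.

I am confident these E values are not capacities. Progressive digitonin injury is my leading explanation, but it is unproven, so I would pause before using the remaining 30 donors.

On cells from both age groups, I would compare the present dose with lower single doses over the full protocol, giving a paired chamber vehicle in place of FCCP and adding cytochrome c before the inhibitors. Decline without FCCP, rescued by cytochrome c, would implicate membrane damage, while decline only with FCCP would implicate the uncoupler. I would then run 20 donors per group under common conditions that keep P stable and E at least equal to it, reporting the first ten separately as method development, with no claim of an age-related loss of capacity.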